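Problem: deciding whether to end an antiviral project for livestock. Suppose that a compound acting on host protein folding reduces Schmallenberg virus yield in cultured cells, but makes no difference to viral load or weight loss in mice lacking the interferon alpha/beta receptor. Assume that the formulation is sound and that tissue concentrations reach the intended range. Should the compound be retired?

Test the compound in bone marrow macrophages from the very strain that failed to benefit, alongside wild-type macrophages. Good delivery is of little use if the animal's cells do not respond. Against dengue, trifluoperazine works in wild-type macrophages but not in receptor-deficient AG129 mice or their macrophages. It possibly depends on interferon signaling, even though its action in cell lines runs through endoplasmic reticulum stress. A protein-folding mechanism therefore does not rule out a similar problem here.

**Check.** Give infected cultures of each strain either vehicle or the same concentration of compound. Quantify viral RNA and infectious yield, always using that strain's vehicle as the reference.

**If cells die or virus does not grow,** correct the assay conditions before interpreting anything.

**If the deficient cells respond,** the mouse failure stands as ordinary evidence for retiring the compound, given adequate exposure.

**If only wild-type cells respond,** efficacy in livestock is still an open question. Put both retirement and advancement on hold, and test the compound in interferon-competent primary cattle or sheep cells.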